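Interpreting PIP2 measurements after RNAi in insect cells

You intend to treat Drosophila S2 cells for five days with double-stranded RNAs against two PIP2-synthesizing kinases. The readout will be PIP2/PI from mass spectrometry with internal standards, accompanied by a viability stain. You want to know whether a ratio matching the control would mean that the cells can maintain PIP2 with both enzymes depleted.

Inspect PI first, since any decline per cell masks PIP2 loss. Combined PIP5Kα/γ knockdown lowers measured PI in human MCF10A cells without significantly affecting viability, and fly cells could be susceptible too.

Compare treated and control PI, corrected solely by its internal standard, in three or more matched experiments. Trust the ratio if the confidence interval excludes any shift that would change your interpretation. Otherwise, test the precision of an independent normalizer, such as protein. If that is inadequate, record the outcome as undetermined and try brief treatment with inhibitors active against the fly enzymes, checking PI again.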